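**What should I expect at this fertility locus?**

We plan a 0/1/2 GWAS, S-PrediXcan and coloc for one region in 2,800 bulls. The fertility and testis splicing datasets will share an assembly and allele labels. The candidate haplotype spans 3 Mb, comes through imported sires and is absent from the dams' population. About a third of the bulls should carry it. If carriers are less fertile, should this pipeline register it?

**Best answer**

Allele mismatches are the customary worry, but your shared labels take care of them.

The other question is whether a per-copy model suits the response. With three dose levels and harm only at the highest, a straight line fits badly. That is how recessive fertility loci get missed, and why they can warrant recessive statistics even with dosage-trained predictors.

It takes three levels to bend a line, though. Your dams can't transmit the haplotype, so every bull has zero copies or one. A line fits two group means exactly, and there is no two-copy group whose signal could be diluted.

Expect the dosage test to capture the carrier difference as well as any recoding could, with significance depending on its size. Pass the additive statistics to both programs as planned, and use the usual PP.H4 above 0.8 to judge whether splicing shares the signal.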